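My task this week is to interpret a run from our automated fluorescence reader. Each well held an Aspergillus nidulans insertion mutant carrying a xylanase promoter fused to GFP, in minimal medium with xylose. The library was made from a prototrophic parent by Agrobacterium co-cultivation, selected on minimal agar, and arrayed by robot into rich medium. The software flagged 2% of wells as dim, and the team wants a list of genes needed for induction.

Total fluorescence depends on how much fungus is in the well, so I need to know whether these strains grew. I cannot take that from their selection history. Deficient colonies might have lived off surrounding hyphae and bacteria, though that is only a proposed explanation, and the robot then moved them to rich medium.

Their share of dim wells would be their library frequency times their chance of being flagged, divided by 0.02. A hypothetical frequency of 0.4%, with nearly all flagged, gives a fifth of my list.

I will single-spore the hits, check for bacteria, and wash and count the spores. Each strain and the parent will get separate wells of rich, drug-free selection and assay media for a week. Swapping carbon sources will expose strains that simply cannot use xylose. For those needing rich medium, I will try ammonium and pooled amino acids, vitamins and nucleobases, then split any successful pool. Finally, I will measure biomass and fluorescence together. Strains that stay dim despite normal growth go forward to mapping and complementation.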